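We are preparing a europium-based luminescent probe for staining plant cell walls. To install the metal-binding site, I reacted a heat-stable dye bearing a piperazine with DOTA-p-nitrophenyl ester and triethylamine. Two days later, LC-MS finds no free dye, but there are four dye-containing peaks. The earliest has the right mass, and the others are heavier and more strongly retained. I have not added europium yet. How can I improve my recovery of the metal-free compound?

Most people would flatten the gradient and collect the first peak. That gives clean material but probably wastes much of the dye, because the heavier species may be your conjugate with one to three p-nitrophenyl groups attached to its chelator.

Check whether their masses exceed the product's by multiples of 121.02, or 60.5 in m/z for doubly charged ions. If so, stir the crude mixture at 70 °C for about 3 hours while it still contains its solvent and base. Heat cleaves these groups and yields the compound you want. Try a small portion first if the dye's tolerance of base is unknown.

Reanalyze a cooled sample to see that the first peak has grown at the expense of the others. These conditions are not optimized, so continue with hourly checks if needed, stopping if the dye degrades. Then cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. Freeze-dry fractions that are at least 95% pure and free of adducts and metals before introducing europium.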